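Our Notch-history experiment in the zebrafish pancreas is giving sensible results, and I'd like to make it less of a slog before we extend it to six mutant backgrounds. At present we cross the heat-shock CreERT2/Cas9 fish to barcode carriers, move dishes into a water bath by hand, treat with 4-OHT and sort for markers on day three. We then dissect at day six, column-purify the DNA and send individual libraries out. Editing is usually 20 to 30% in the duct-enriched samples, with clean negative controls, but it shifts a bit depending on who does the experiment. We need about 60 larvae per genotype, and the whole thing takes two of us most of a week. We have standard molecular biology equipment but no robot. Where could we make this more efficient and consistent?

I'd save labor on DNA and library preparation, and standardize induction, the likeliest source of operator variation.

1. Replace columns with lysis in PCR plates. Heat tissue in 20 to 50 µL of 50 mM NaOH at 95°C for 15 minutes, then add a tenth volume of 1 M Tris, pH 8. Compare against columns on split samples first, and use proteinase K lysis if tiny samples amplify poorly.
2. Add dual indexes in a second PCR, pool, bead-clean and submit one tube. Include blanks and keep cycles low.
3. Heat-shock staged embryos together in mesh-bottomed baskets, lowered into prewarmed medium in a circulating bath. Fix the density and timing, and log the temperature beside the embryos. Or automate with a thermocycler, lid heat off. After an early shock, tube embryos singly at 24 hours in 100 µL of 10 µM 4-OHT. Run 16 cycles of 25 minutes at 37°C and 45 at 28.5°C, refreshing drug after cycle four. Repeatedly supplying CreERT2 can raise editing severalfold but enlarges deletions and may shift your recording window, so pilot it in pancreas first.
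4. Use single-use 4-OHT aliquots from one batch, protected from light, and one treatment mix per run.
5. Make barcode carriers homozygous if healthy, to reduce sorting. If markers show earlier, sort before treatment.
6. Keep the dissection, since whole larvae would dilute the duct signal, but agree on landmarks and freeze samples for batch processing.

Before scaling up, split one clutch between you and swap half the larvae at dissection. That separates induction differences from dissection differences.

Then run two or three backgrounds at a time with wild-type siblings, spreading each genotype's 60 larvae over at least three clutches, and sharing genotypes between operators.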